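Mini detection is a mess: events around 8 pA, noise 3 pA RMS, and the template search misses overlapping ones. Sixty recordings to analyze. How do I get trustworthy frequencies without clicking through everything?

Switch to deconvolution detection (Pernía-Andrade and colleagues, 2012), which separates overlapping events much better. Remove mains hum, low-pass at about 1 kHz, build the kernel from averaged isolated events, and start with a threshold of four SDs of the deconvolved noise.

At your signal-to-noise ratio you will still miss events, so measure the errors. Inject synthetic minis of realistic sizes and spacing into event-free noise, ideally recorded with receptors blocked, and count misses and false positives. Then freeze the settings, batch all sixty, and check 30 seconds from about ten recordings, blinded. If performance is poor, try miniML.

Compare noise and amplitudes between groups, because smaller events masquerade as lower frequency. Report detected frequency, and confirm that your conclusion survives thresholds of 3.5 and 4.5 SDs.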